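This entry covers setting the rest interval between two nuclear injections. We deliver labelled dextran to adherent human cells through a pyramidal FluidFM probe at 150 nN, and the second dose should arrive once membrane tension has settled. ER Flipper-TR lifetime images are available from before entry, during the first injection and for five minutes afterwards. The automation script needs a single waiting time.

1. Calculate lifetime just after exit minus the final lifetime in contact, for envelope and ER. Pulling out a pyramid appears to add stress, so expect positive values.

2. Time the wait by the observed return to baseline, imaging longer if necessary. A decay drawn from the injection value misses the later peak and may schedule dosing too early.

3. Switch to sharpened cylinders if possible, because they load more locally and avoid this rise.

4. Pilot the interval alongside untouched and continuously held cells, because evidence is sparse and drift or creep could contribute.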